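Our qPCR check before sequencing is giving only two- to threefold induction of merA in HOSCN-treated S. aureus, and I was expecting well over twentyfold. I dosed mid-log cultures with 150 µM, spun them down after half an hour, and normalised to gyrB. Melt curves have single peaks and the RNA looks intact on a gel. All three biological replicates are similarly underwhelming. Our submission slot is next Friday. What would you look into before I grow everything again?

Weak HOSCN stress is my first suspect, from a decayed stock, dense cultures or the medium. In LB, your dose and timing should stall growth and induce merA strongly.

1. Check the existing data today, including whether growth paused. High merA in untreated samples could reflect genomic DNA, which compresses induction despite clean melt curves, so run no-RT controls and repeat the DNase treatment if they are within five cycles. If gyrB shifts by more than about a cycle at equal RNA input, try a second reference. Confirm primer efficiencies of 90 to 110 percent.
2. Run a pilot. Quantify fresh HOSCN with TNB and compare 0, 150 and 400 µM, following OD as well. Match the medium and density behind your twentyfold expectation. If you aren't using LB, run it alongside with the same batch, since a dose that stalls growth there can do little in RPMI. Induction may not track growth, so measure merA in both.
3. Test timing in the same pilot, sampling at 0, 5, 10, 20 and 30 minutes. Collect straight into two volumes of RNAprotect, because transcripts can decay during centrifugation.

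An early peak means you should harvest sooner, while induction only at 400 µM points to dose, and only in LB to the medium. Regrow using the mildest condition that induces strongly, aiming to extract by Tuesday. If everything stays flat, recheck the stock and primers, and keep your current RNA as a fallback.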